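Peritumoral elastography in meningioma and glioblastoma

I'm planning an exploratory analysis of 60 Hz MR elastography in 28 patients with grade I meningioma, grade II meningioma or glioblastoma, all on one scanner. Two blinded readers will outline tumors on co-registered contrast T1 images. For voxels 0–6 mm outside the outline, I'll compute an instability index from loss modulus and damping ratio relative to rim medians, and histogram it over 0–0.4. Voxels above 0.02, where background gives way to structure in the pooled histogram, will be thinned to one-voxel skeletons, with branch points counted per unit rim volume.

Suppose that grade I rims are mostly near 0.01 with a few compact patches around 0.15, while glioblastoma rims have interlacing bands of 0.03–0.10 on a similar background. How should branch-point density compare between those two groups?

Thresholding turns the index map into a binary mask, and thinning reduces that mask to its centerlines. Once a voxel clears 0.02, its magnitude no longer counts, so branch points reflect shape and connectivity. A compact patch collapses to a point or short segment with few junctions, while interlacing bands leave a network with a junction wherever they meet.

The cutoff could drive the comparison if it admitted widespread background or broke up the bands. Here, though, 0.02 lies between a shared background near 0.01 and the weakest bands at 0.03, and it is applied to both groups alike. Moving it modestly within that gap would shift the edges while leaving the patches compact and the bands connected.

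Branch-point density should therefore be clearly higher in glioblastoma rims. Grade I rims should give values close to zero despite their higher peak index, because a few compact patches offer little to branch. Dividing by rim volume accounts for larger tumors having more rim in which to count.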